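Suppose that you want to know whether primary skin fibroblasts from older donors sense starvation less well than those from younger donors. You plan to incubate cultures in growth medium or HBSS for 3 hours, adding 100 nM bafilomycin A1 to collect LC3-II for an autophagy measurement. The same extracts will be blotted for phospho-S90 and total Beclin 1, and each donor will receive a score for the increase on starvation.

Question 1. Why might these extracts give misleading scores?

The fed reference may already be stimulated. This bafilomycin exposure induces S90 phosphorylation in fed HeLa, MCF7 and U2OS cells. The effect is unproven in primary fibroblasts, but if it occurs, a donor with a strong drug response could look like someone who senses starvation poorly.

Question 2. How should the experiment be laid out?

Start with four cultures per donor: growth medium and HBSS, each with either drug or vehicle. Obtain flux by comparing LC3-II between drug and vehicle in the same medium. To check for the drug effect in both age groups, compare phospho-S90 divided by total Beclin 1 across fed vehicle, fed drug and starved vehicle cultures. A rise from the first to the second reveals it, and the third gives it a scale.

Question 3. Which values enter the age comparison?

Use only those from cells that never received bafilomycin. Subtract each donor's fed vehicle ratio from the starved vehicle ratio, and compare those scores between older and younger donors.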